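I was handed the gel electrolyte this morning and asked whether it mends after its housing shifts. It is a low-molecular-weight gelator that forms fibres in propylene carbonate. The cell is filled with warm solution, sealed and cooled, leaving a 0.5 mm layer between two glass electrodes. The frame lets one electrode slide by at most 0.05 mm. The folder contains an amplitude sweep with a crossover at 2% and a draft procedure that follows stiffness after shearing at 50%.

Is 50% harsh enough? I would doubt it if anyone were smearing the set gel into a film, since fibres can reconnect after modest flow yet fail to rebuild after several hundred percent. That would call for testing to about 700%. But this layer gels inside the cell, and 0.05 mm across 0.5 mm is only 10% strain. The draft already covers that.

I will take a steady baseline in the linear region, apply 50%, confirm that G″ exceeds G′, and report the recovered G′ relative to baseline, with the strain and durations.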